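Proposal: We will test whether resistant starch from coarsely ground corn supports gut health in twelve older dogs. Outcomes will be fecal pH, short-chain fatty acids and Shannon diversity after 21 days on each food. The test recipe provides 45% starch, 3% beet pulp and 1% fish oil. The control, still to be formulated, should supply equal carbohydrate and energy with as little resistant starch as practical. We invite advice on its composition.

Review: Your specification says what the control must match on paper, but not that the animals must do well on it. Exchanging a major component can introduce a second intervention, and a difference between two groups does not reveal which of them moved.

The simplest way to meet your wording is 45% dextrose. That amount can produce diarrhea in dogs, probably by an osmotic effect, together with raised fecal pH, depleted fatty acids and a changed bacterial community. The corn would appear to promote fermentation merely by being tolerated. Diversity would not reliably warn you, because it can be higher during diarrhea. The evidence is inconsistent across laboratories, so verify tolerance in your own colony.

Please build the control from digestible starch, preferably the same recipe thoroughly extruded. Pregelatinized starch is a reasonable alternative, though unproven for this purpose. Pilot either one, looking for stool scores of 3.5–4 on the scale from 1 (liquid) to 5 (hard). Assay the finished foods and include several resistant starch levels, bearing in mind that going from about 0.5% to 2% may scarcely affect total fatty acids or microbiota. Finally, state in the proposal that stool scores, dry matter, intake and weight change will be reviewed first, and that claims about resistant starch will rest only on diets that pass that review.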